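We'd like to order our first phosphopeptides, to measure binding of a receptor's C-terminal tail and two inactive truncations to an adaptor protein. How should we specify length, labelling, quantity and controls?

I would order fluorescent peptides for fluorescence polarisation, plus unlabelled versions for competition, which lets you compare all three tails without dye effects.

- Length: Use about 15–20 residues, with five to seven on each side of the phosphosite where possible. Give the truncations the same starting residue.
- Ends: Acetylate unlabelled N-termini. Keep a free acid at the natural C-terminus and at the ends of real truncations, since adaptors may recognise it. Amidate only internal fragments.
- Label: Put fluorescein on the wild-type N-terminus through an aminohexanoic acid spacer. Choose biotin instead for pull-downs or SPR.
- Quantity: Order 1–2 mg labelled and 5 mg of each unlabelled peptide, or 10 mg for ITC. Specify at least 95% purity, HPLC and mass data, net peptide content and 1 mg aliquots.
- Controls: Include unphosphorylated wild type, both labelled and unlabelled, and a known binder if available. Glutamate is an unreliable substitute for a phosphorylated residue.

Start with 10–20 nM labelled peptide and titrate the adaptor from low nanomolar to about 100 µM, in buffer containing 0.01% Tween 20. Then compete at a protein concentration giving 50–80% binding, reporting nonbinders as limits.

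Before ordering, check whether the truncations retain the phosphosite. If so, don't count on them as negative controls. At C-terminal 14-3-3 sites, and possibly others, truncation can impair phosphorylation in cells while only moderately weakening the synthetic phosphopeptide's binding. If yours still bind, check their phosphorylation in cells.

Ask the supplier about feasibility if you need more than two phosphates. If the peptides lack tryptophan and tyrosine, request amino acid analysis, because A280 cannot give their concentration.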